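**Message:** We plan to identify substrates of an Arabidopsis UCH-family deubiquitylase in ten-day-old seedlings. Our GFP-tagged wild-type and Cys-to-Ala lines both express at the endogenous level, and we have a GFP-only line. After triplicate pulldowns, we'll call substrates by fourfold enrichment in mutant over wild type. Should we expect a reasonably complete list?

**Reply:** Overexpression artefacts are the usual objection, but your expression levels dispose of that.

I'd look instead at the fixed bar that every candidate must clear. A bar set for textbook positives undercounts the others. Some HIV antibodies level off below 50% inhibition, so demanding 50% scores real activity as resistance.

Your bar assumes that substrates prefer the mutant. Human UCHL3's mutant instead loses Ku80, a substrate that wild type recovers, probably because free ubiquitin plugs it. That is only one enzyme, but it gives reason to suspect that your list will have gaps.

Check a pilot ubiquitin blot. Strong mutant-specific bands at 8–17 kDa would suggest plugging, while a high smear would fit trapping. Either way, test each bait against GFP alone, at twofold and a 5% false discovery rate, and keep reproducible wild-type-only binders as candidate substrates.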